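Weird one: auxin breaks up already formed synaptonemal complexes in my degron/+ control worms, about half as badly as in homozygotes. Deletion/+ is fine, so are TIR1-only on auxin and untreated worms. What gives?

That's probably a real dominant effect of degradation, which can give an intermediate phenotype even when one gene copy is normally enough. Deletion/+ worms build their SC entirely from auxin-insensitive protein, whereas degron/+ worms build a mixed structure and then abruptly lose part of it. Not every protein behaves this way and the mechanism is unsettled, so check it in your strain. Your controls already argue against auxin toxicity and simple haploinsufficiency, leaving these possibilities:

1. Removing tagged subunits destabilises the assembled SC, perhaps because each attachment needs several intact subunits. The untagged protein should survive but disperse.

2. The tagged protein takes untagged copies or binding partners to the proteasome with it. Their total levels should fall too.

3. The tagged allele supplies most of the protein, or some supposed heterozygotes are homozygous self progeny. Check the untreated band ratio and use marked cross progeny.

Blot heterozygotes at zero, one, two and four hours of auxin with an antibody against the native protein, resolving both forms by size, and stain gonads in parallel. Also start auxin in young larvae, so that the SC assembles without tagged protein. Normal synapsis then would favour the first explanation, though the blot is the better test of co-degradation. Without an antibody, put a differently tagged, degron-free allele opposite the degron.

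Use TIR1-only on auxin and untreated degron worms as your negative controls, and report degron/+ as partial depletion. Using it as the baseline would hide about half your effect. If partners are co-degraded, confirm any maintenance claim independently, for example by TEV cleavage.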